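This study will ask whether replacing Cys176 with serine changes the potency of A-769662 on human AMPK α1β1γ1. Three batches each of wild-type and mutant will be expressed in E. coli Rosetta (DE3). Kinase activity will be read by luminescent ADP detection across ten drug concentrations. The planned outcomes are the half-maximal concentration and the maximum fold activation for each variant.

The primary analysis will use phosphorylation-matched enzyme. Untreated C176S lacks detectable β1-pSer108, which stabilises the drug pocket, while wild-type carries roughly 60%, although those levels derive from separate preparations and measurements. Untreated curves would therefore confound sequence with phosphorylation, however many batches were averaged.

Batches will be purified in parallel pairs and blotted for pSer108, pThr172 and total β against CaMKK2-treated wild-type. Mutant function will be established with A-769662 plus AMP, which activate it synergistically. A weak response to A-769662 alone is expected and will not justify exclusion.

We will first attempt matching by treating both variants with CaMKK2 and MgATP until pThr172 and pSer108 plateau, then repurifying them. Mass spectrometry will confirm occupancy, because the substitution could affect antibody binding. Curves will be fitted for each batch and compared within pairs.

Untreated curves will be reported descriptively. Only differences between pairs with matching occupancy will be attributed to the substitution.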